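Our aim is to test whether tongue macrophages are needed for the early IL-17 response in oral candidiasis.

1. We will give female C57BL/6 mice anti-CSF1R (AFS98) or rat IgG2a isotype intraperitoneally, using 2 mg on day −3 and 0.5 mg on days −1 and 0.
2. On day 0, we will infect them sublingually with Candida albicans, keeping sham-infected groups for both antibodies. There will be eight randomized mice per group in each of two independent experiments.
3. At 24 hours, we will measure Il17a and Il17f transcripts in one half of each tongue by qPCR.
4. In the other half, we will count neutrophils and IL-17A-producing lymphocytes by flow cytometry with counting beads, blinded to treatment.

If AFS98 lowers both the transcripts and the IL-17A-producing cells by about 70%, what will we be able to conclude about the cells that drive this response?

A 70% fall in both readouts, repeated in two experiments, would persuade me that AFS98 weakens the response. The isotype controls for a large dose of rat antibody, the sham groups separate baseline from induction, and randomization and blinding make bias unlikely. Bead counts also rule out a fall in percentage caused merely by incoming neutrophils.

My difficulty is getting from the antibody to tongue macrophages, because none of the four steps measures them. AFS98 is commonly treated as a macrophage depletion, but it works largely by withdrawing a survival signal, and the speed of loss varies between tissues and subsets. Three days may remove most tongue macrophages or leave many in place.

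Even if they disappear, I would need them to be the only relevant cells affected. CSF1R is also present on monocytes, Langerhans cells and some conventional dendritic cells, and an intraperitoneal dose acts throughout the body. These cells can supply IL-23, IL-1β or IL-6, which promote IL-17 production by lymphocytes. Losing dendritic cells in the tongue could therefore give exactly the same result with macrophages playing no part. I consider that a serious alternative.

Agreement between transcripts and producing cells does not resolve this, since both measure the same downstream event. Neutrophil counts cannot identify the upstream cell either. The lymphocytes themselves generally lack CSF1R, so I would expect the effect on them to be indirect.

I would make one addition, extending the flow panel to count macrophages, monocytes, Langerhans cells and dendritic cell subsets in both sham and infected tongues. Selective macrophage loss would strengthen the proposed interpretation, although surviving cells could still be functionally impaired. Broader loss would leave several candidates.

As the outline stands, I would conclude with reasonable confidence that most of the IL-17 response at 24 hours depends, directly or indirectly, on cells sensitive to CSF1R blockade. These are probably mononuclear phagocytes, but the result would not establish that tongue macrophages are the ones required.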